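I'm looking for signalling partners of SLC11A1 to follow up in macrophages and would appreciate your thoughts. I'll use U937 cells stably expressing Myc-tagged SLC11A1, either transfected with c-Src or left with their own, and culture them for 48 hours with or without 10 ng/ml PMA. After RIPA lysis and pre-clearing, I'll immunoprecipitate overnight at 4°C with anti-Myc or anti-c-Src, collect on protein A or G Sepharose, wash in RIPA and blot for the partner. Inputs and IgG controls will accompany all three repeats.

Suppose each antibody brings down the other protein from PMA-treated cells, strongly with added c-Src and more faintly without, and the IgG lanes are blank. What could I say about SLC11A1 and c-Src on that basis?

Let's follow one SLC11A1 molecule. Over 48 hours in PMA, its cell becomes macrophage-like, and it settles into endosomal and lysosomal membranes. c-Src visits the cytoplasmic face of those membranes, so the two can plausibly meet.

Could our construct force that meeting? Abundance favours weak interactions, and we would worry most if the signal appeared only with both proteins overexpressed. Here it persists with the cell's own c-Src and strengthens when we add more, in a lineage that normally expresses SLC11A1. The tag or excess transporter would have to create essentially all the binding to make this a false lead. That remains possible, but nothing here suggests it.

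Next, our molecule is plunged into RIPA and spends the night in the cold. Could it acquire Src then, or merely share a scrap of membrane? Lysis greatly dilutes both proteins, and the detergents disperse most membranes, so these conditions are likelier to lose partners than create them. Blank IgG lanes also argue against simple sticking to beads.

We can say that tagged SLC11A1 associates with c-Src, including endogenous c-Src, in PMA-differentiated U937 cells, with reciprocal precipitation making it a good candidate to pursue. We have not shown direct binding, phosphorylation or a signalling role. Our next steps would be to test the native pair in macrophages and ask whether Src inhibition changes SLC11A1 phosphorylation or function.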